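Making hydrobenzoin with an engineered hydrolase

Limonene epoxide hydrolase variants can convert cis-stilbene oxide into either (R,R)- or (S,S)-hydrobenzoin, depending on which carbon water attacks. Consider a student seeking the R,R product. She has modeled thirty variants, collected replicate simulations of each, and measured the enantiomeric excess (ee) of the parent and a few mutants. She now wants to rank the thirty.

She should calculate both ring-opening transition states for every variant she can afford. Counting near-attack conformations in her simulations is tempting, but with phenyl groups on both carbons it predicts the major product about as well as chance, regardless of run length. Simulated water remains at least 2.8 Å away, apparently missing the clashes and ring conjugation that matter near 2.4 Å. The substrate's symmetry does not cancel these effects.

Each model should hold 300–350 atoms of substrate, water, catalytic residues and pocket, with hydrogen caps and anchored boundary atoms. She optimizes the reactant and transition states using B3LYP-D3(BJ)/6-31G(d,p), then corrects 6-311+G(2d,2p) single points for zero-point energy and SMD solvation at dielectric constant 4. With ΔΔE = E(S,S path) − E(R,R path), ee ≈ tanh(ΔΔE/2RT). Good candidates combine a large positive gap with a modest barrier.

Gaps can be off by 5 kJ/mol or more, and the method's record is short. She should first confirm that it reproduces measured variants favoring each diol.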